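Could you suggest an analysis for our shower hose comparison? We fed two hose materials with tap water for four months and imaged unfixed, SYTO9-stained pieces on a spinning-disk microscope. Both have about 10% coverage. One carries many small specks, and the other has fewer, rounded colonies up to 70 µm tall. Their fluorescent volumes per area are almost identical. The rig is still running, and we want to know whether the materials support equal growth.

Equal fluorescent volumes could conceal a severalfold difference, because large colonies may stain only at their surface, even in films this sparse. That would flatter your second material.

First, inspect XZ and YZ sections through the largest colonies for dark cores. Then halve fresh pieces, imaging one half and sonicating and scraping the other for cell counts or intracellular ATP. Express each as concentration × pooled volume ÷ sampled area. If colonies look hollow and the measurements disagree, rank the hoses by counts and ATP, and report fluorescent volume as a lower bound.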